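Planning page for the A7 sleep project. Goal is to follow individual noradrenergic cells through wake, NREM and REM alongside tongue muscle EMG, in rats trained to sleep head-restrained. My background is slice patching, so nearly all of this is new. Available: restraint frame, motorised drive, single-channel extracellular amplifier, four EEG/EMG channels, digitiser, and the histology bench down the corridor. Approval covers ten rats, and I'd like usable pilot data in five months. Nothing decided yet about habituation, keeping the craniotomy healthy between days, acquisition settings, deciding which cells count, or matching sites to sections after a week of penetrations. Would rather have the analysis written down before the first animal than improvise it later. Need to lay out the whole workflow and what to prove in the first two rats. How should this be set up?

I'll use two rats to prove the method before committing eight, allowing one month for setup, two for the pilot and two for recording.

I'll implant the headpost, EEG screws, and neck and genioglossus wires together, allow a week's recovery, then build restraint from minutes to three hours over two to three weeks in the light phase. Once REM appears reliably, I'll open the craniotomy under anaesthesia, keeping dura intact, rinsing with sterile saline and resealing with silicone daily.

Starting settings are 2 to 5 megohm tungsten electrodes, sampled at 25 kHz and filtered at 100 to 8,000 Hz, with EEG at 0.5 to 100 Hz and EMG at 30 to 1,000 Hz, both sampled at 4 kHz.

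Noradrenergic spikes can lack a notch and overlap others in width, so I'll screen for a disproportionately late trough. On averaged spikes (refiltered at 300 to 3,000 Hz, main peak upward), I'll divide onset-to-trough time by onset-to-zero-crossing time, provisionally treating ratios above about 1.7 as candidates. That cutoff may not suit tungsten, so I'll move it to the gap in my own histogram, blind to sleep firing, or drop it if there's none.

Candidates count as putative noradrenergic if well isolated, slow firing, clonidine-suppressed (tested last) and among tyrosine hydroxylase-positive neurons. Requiring REM silence would be circular. I'll log every track against a fixed reference and finish with two lesions to calibrate depth.

Analysis will use blind-scored 10 second epochs, comparing rates across states and against tongue EMG within states, with cells nested within rats.

The pilot must show repeated REM, stable tongue EMG, one candidate held through all states, and recoverable A7 tracks. If targeting fails, I'll map under anaesthesia with juxtacellular labelling, where my patching experience should help.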